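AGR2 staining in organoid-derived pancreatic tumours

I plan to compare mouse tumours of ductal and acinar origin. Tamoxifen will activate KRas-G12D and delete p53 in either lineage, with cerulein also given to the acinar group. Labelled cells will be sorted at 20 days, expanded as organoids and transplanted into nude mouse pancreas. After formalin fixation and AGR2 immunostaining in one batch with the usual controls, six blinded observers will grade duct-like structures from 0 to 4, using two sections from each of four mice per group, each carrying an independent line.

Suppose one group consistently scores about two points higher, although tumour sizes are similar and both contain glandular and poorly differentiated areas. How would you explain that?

Two points on a five-level scale, consistent across independent lines, is a large difference, so I want to know whether anything besides lineage could produce it. AGR2 can fall as cells undergo epithelial-to-mesenchymal transition, and a group with more mesenchymal tissue would look weaker in a whole-section average. Here, though, the observers grade only duct-like structures, which both groups contain. The amount of poorly differentiated tissue therefore barely enters the score. A partial transition within glands could contribute, but it would have to be widespread in one group while leaving the glandular architecture intact. I doubt that it explains two points.

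Cerulein is another candidate, since only the acinar group receives it. Its acute effects would have to survive sorting, organoid expansion and growth in a new, untreated host, which is unlikely. Inflammation can leave a lasting epigenetic imprint, so I can't separate it completely from acinar origin. Still, both groups experience oncogenic KRas, culture and tumour-associated inflammation, so a brief earlier exposure seems less likely than lineage to account for so large a gap. Giving cerulein to ductal donors would test this.

I also consider whether trapped host ducts or reactive lesions could be graded as tumour. They would have to make up much of the scored material, and do so unequally between similarly sized tumours. That seems unlikely within the tumour mass, and the lineage label can resolve doubtful glands at the margin.

My explanation would be a stable difference in AGR2 expression associated with cell of origin: the two lineages retain distinct differentiation programmes through culture and transplantation, despite sharing driver mutations and similar histology. I would report it as higher AGR2 staining in that group's glandular tumour cells, based on four independent lines per group, and state that acinar induction included cerulein. It would not show that AGR2 drives growth or that the higher-scoring tumours are more aggressive.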